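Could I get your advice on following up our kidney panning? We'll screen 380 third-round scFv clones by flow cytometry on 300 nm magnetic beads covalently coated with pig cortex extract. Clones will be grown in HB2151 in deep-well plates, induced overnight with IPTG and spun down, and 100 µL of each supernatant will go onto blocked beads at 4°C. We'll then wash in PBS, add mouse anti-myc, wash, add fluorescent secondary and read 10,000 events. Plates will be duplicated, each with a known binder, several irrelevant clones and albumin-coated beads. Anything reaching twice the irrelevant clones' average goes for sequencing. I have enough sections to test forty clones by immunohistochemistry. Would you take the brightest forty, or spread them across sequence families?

I would favour diversity, because much of a clone's brightness is settled before its scFv meets a bead. HB2151 sends soluble scFv to the periplasm, where some stays, some aggregates and some leaks into the medium, in proportions that vary widely between clones. What escapes may lose its myc tag or pair into dimers that survive washing better than monomers. It then meets a surface dominated by the extract's most abundant proteins. The brightest forty therefore risk being well-produced binders to a few plentiful antigens, and after three rounds many could be identical.

Retention in the pellet could cost you some binders, but overnight induction usually releases enough for screening, and your known binder, grown alongside, should expose a general failure. I doubt that 380 periplasmic extracts would repay the work. That control will also show whether such small beads are being recovered and detected, while the duplicates should catch sporadic clumping. Detection antibodies might stick to pig immunoglobulin in the extract, but that would raise the irrelevant clones too, and scFvs that stick to the bead surface should show up on the albumin beads.

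What I cannot predict is which epitopes will be present in tissue. Extraction and coupling can expose surfaces that are buried in a section, so a brilliant clone may stain nothing while a modest one picks out a single nephron segment. Close relatives will probably succeed or fail together, making each unrelated clone a better use of a section.

Run the screen as planned, then group the hits that repeat and are negative on albumin by sequence, chiefly heavy-chain CDR3. Take the brightest intact clone from each family, including families with only one member. If there are more than forty families, take the forty with the best extract-to-albumin ratios, and if there are fewer, give the spare sections to the most divergent relatives.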